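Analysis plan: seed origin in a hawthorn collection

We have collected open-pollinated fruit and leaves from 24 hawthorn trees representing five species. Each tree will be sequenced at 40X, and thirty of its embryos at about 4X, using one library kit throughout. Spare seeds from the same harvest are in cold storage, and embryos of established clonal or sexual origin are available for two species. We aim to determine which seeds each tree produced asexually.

Every family will be judged against its mother's measured agreement with herself. Some genotypes mismatch their own DNA enough to make clones appear outcrossed, even when ploidy, coverage and kit match those of ordinary relatives. We therefore cannot assume one cutoff for the collection.

1. We will prepare three independent libraries from every mother's DNA and sequence them at 4X alongside her embryos and the known clonal and sexual controls. Downsampled deep reads will serve only to tune filters, since they omit variation between libraries.

2. We will retain confident biallelic SNPs with at least 10 reads, thinned to one per kilobase. Percentage match will be calculated separately at maternal homozygous and heterozygous sites, requiring at least 50 of each.

3. Before pooling, we will plot replicate scores by tree. Trees that agree will share cutoffs, and any low-scoring group will be modelled separately. A family that fails throughout and lacks usable replicates will remain unclassified until these are run. Embryos scoring like their mother's replicates provide no evidence of foreign alleles.

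4. Cutoffs will come from fifth-percentile quantile regression on replicates and known clones, with coverage and control type tested as predictors.

5. Real clones can score below replicates. For groups without known clones, we will lower the heterozygous cutoff by the gap between the fifth percentiles of ordinary replicates and known clones.

6. Passing both cutoffs will suggest a clone, although a selfed unreduced egg could also pass. Failing only the heterozygous cutoff will suggest selfing, and failing both, outcrossing. Failing only the homozygous cutoff will suggest an outcrossed unreduced egg or a genetically similar father.

7. Unusual families and borderline calls will be checked against flow cytometric embryo-to-endosperm ratios in the spare seeds. We will report disagreements, which recalibration may not remove.

About 5% of true clones should fail each cutoff by design. The cause and frequency of poor self-matching are unknown, and cutoffs resting on few replicates will be marked provisional.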